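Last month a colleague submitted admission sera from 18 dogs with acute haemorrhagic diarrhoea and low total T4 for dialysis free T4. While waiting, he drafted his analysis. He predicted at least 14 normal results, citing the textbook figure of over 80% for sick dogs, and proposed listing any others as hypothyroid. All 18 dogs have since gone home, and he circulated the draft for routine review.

Both the prediction and the proposed diagnoses need revising. The textbook counts dogs with normal total T4, whose free T4 is rarely low, and he has no such dogs. Even if all 18 are euthyroid, the expected number of normal results could be anywhere from about seven to nearly all.

He should first telephone the laboratory for its figures in similarly sick euthyroid dogs with low total T4, measured with the current kit and reference interval. That check matters because the evidence is limited, laboratories differ for reasons still unknown, and measurement conditions can move the proportion a long way.

If only pooled data are available, he can divide the fraction with low free T4 by the fraction with low total T4 and subtract the answer from one. This approximates the normal share, provided that high results are rare and low free T4 accompanies only low total T4.

No dog should be labelled hypothyroid from these samples, since recoverable illness alone can lower both measurements. He should repeat them after recovery, two to four weeks after discharge, and then report admission results for confirmed euthyroid dogs with an exact binomial interval.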